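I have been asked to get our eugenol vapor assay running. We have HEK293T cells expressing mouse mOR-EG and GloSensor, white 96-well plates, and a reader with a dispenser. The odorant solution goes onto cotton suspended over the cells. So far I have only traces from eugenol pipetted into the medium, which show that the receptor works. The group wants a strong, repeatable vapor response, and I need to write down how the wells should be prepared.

The light in these traces comes at the end of a chain. Eugenol leaves the cotton, dissolves, diffuses down and activates the receptor. The cell makes cAMP, and the reporter uses its substrate to emit light.

If I considered only transport, I would remove most of the medium to shorten the path and reduce dilution. But that assumes the cells and reporter are unaffected, and it predicts the wrong direction. At 20 µL, I should expect roughly a third of the peak available at 50 µL. Drying, osmotic stress and loss of substrate are all plausible causes, and I cannot say which matters.

So I will load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent, then leave exactly 50 µL in every well. Uneven volumes could look like biology. I will lodge a 7 mm cotton ball above the liquid, equilibrate in the reader for 20 minutes, and dispense 150 µL of 100 µM aqueous eugenol onto the cotton. Readings will run every five seconds for an hour. Some cotton balls will get forskolin instead. Since it is nonvolatile, a response there would suggest dripping.

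The evidence for 50 µL is narrow, and more might be better. I will try 10 µL steps on either side, going only as high as keeps the cotton clear. Each volume needs unstimulated wells, whose signal I will subtract at every time point. I will divide by the peak difference at 50 µL, multiply by 100, and compare peaks over at least three independent experiments. I also want to see raw baselines, since dim wells flatter fold changes.

Finally, parallel wells will get forskolin directly in the medium at one final concentration. If that response also sinks at low volume, I should look to the cells or reporter before blaming delivery.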